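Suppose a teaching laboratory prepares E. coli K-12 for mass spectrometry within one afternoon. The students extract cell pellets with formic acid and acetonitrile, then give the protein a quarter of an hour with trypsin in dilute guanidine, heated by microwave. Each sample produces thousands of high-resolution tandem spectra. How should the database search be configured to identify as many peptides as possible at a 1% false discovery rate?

Let each tryptic site remain uncut with probability q. Assuming independent sites and ignoring protein ends, a peptide contains exactly k missed cleavages with probability (1 − q)q^k. Summing over all k above a search limit L gives an excluded fraction of q^(L+1).

For an illustrative thorough digest with q = 0.1, a limit of two excludes just 0.1%. If brief, hot digestion leaves q = 0.8, it excludes about half. Those sequences are never scored, so the results cannot reveal them.

This model is crude, but it predicts something observable: uncut sites make peptides heavier. Therefore, plot M = z × (m/z − 1.0073) for all fragmented precursors, including unidentified ones. A large share above 3,000 Da points to incomplete cleavage.

Start at L = 5, allowing about 6,000 Da and matching length and charge ranges. Expect roughly two to three times the peptides found at two. Because q is unknown and extra candidates also bring chance matches, verify this by searching limits from two to five at the same false discovery rate. Continue while counts climb, and keep the smallest limit near the plateau.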